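Staining for the scaffold protein gephyrin is meant to let neuroscientists count inhibitory synapses. Yet some real synapses from the cortex's parvalbumin neurons show none, particularly those on cell bodies and those with small terminals. Insisting on the marker yields a sample tilted toward dendrites and large terminals.

Vaccine researchers meet something similar when they screen antigens fused to self-assembling peptides by particle size. A fusion that looks unassembled can still provoke strong antibody responses, possibly by assembling in tissue. Both screens turn a common trait into a compulsory one, and their survivors then appear to justify it.

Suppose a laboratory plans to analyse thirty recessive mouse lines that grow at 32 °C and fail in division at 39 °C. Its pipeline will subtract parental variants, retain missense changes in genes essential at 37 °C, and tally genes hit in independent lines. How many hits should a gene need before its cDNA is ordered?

The tally comes after a compulsory test of typicality, so it inherits that test's blind spots. Truncations are the unstained synapses here, and dispensable genes are the fusions that never reach an animal. A gene with a stop in one line and a missense change in another could score zero, losing one hit to each requirement. No threshold would recover it.

Such genes can be causal, because heat can create a need for a protein that cells otherwise live entirely without. Count nonsense, frameshift and canonical splice variants alongside missense changes, and let dispensability at 37 °C cost nothing. Trim the lists by staining DNA, tubulin and actin after a day at each temperature and favouring genes in the failing process or its neighbours. Then promote genes with two independent hits, while still ordering single-hit genes that fit the defect well.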